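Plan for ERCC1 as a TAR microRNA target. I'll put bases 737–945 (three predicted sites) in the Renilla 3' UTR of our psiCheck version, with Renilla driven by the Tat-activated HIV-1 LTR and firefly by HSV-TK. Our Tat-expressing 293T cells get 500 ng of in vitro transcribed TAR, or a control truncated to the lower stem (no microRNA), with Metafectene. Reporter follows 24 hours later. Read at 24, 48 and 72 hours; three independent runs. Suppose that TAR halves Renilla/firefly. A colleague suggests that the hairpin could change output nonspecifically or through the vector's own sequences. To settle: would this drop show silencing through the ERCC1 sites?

No. A halving in this design would not show silencing through the ERCC1 sites, because TAR could produce it with no insert at all.

Renilla depends on Tat binding the TAR element at the start of the LTR transcript. Transfected TAR carries the same bulge and loop, so it can act as a decoy for Tat and cyclin T1. At 500 ng, a short RNA amounts to roughly tens of picomoles, a large molar excess over a typical dose of reporter plasmid. Firefly, driven by HSV-TK, does not need Tat, so the ratio would fall. The lower-stem control lacks the bulge and loop, so it loses decoy activity along with the microRNA and cannot separate the two.

The Renilla message also begins with TAR, giving TAR-derived small RNAs a partly complementary target outside the insert. Extra runs and time points would reproduce either effect faithfully.

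Revised plan: move the insert to standard psiCheck, with Renilla under the SV40 promoter, and use cells without Tat. Compare the wild-type insert, the insert with all three seed matches mutated, and the empty vector, each with full-length or truncated TAR. These share any general response to the hairpin RNA. Silencing through the sites is supported if TAR lowers the wild-type reporter and the mutations abolish that drop. If so, follow up with an antisense inhibitor of the microRNA and a blot for endogenous ERCC1.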